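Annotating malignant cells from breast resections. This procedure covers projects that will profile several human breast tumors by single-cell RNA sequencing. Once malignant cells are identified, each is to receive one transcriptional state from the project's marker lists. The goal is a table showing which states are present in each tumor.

1. Choose Adjusted Neighborhood Scoring (ANS), because it labels breast cancer states more accurately than Seurat or SCANPY scoring. With those methods, one signature can beat its relatives regardless of cell identity.
2. Score all log-normalized samples together, since this reduces score variation between tumors.
3. Exclude markers among the 50 most expressed genes, because suitable controls are unavailable.
4. Match 100 controls to each remaining marker's average expression, so that its baseline is subtracted fairly.
5. Average the marker-minus-control differences for each list, and assign each cell its top state.
6. Review marker specificity, because weak lists limit any method. Expect balanced accuracy near 60% even with ANS. Its advantage is uncertain for lists borrowed from independent studies, so check those against independently identified cells.

Why can one signature keep winning under ordinary scoring? In blood, the top expression bin is so broad that controls fit poorly, giving each list an offset. That explanation has yet to be confirmed in tumors. The gain in breast cancer labeling holds either way, so build the table from ANS labels.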